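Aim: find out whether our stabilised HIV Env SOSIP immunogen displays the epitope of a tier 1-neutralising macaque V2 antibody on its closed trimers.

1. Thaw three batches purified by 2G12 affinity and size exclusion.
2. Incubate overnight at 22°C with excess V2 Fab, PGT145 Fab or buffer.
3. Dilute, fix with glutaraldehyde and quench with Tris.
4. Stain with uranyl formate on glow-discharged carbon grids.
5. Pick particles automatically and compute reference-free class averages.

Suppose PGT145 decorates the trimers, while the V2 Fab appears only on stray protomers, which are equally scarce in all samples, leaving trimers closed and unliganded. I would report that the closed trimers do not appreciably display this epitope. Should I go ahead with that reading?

An absence of decorated trimers is informative only if trimers that bound the Fab would survive to be imaged. That deserves thought with SOSIPs, because their protomers associate noncovalently and some antibodies pull them apart during long incubations. Fab on stray protomers could then be the remains of trimers that had displayed the epitope. However, that should increase the number of protomers in the V2 sample. You find them equally scarce with buffer and PGT145, which fits binding to a small, pre-existing population much better.

The Fab might instead be inactive, or fall off during dilution and acidic staining. Its presence on protomers argues against both, since it recognises this Env sequence and stays attached through the same processing. Glutaraldehyde could modify lysines in V2, but it is added after binding, so it cannot have blocked access overnight. Very weak or fleeting contacts with trimers could still be lost, which your word "appreciably" allows for.

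Averaging could hide a rare or flexible Fab, and an apical Fab can be hard to see in top views. Still, PGT145 shows that these grids and this processing can reveal even a single Fab at the apex, and it confirms that the apex is properly folded. Purification is unlikely to have predetermined the answer, because 2G12 recognises outer-domain glycans without selecting for a closed apex. Finally, the result makes structural sense, as V2 antibodies limited to tier 1 viruses generally need a conformation or exposure that closed Env does not offer.

I would go ahead with your reading as written. With excess Fab, overnight exposure, three batches and no sign of induced disassembly, the risk that you have missed substantial display of this epitope on closed trimers seems low, and I am fairly confident in that conclusion under these conditions.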